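To count germ cells in flatworms, biologists stain for the transcript nanos. In hatchlings, however, many cells near the future ovaries express it while lacking a second germ cell marker, and are probably somatic. A label that serves in mature animals can take in extra cells at an earlier stage.

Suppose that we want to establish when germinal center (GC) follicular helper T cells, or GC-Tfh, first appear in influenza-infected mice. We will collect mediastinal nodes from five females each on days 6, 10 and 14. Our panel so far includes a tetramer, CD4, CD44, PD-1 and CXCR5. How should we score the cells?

This series also reaches back before the structure has matured, when other cells may share its residents' markers. The PD-1^hi CXCR5^hi gate corresponds to nanos, and day 6 to the hatchling, so the gate alone could date GC-Tfh too early.

In these nodes, cells can fill that gate before GCs exist, carrying only as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Far higher levels come as GCs mature. Laboratories' results differ, so check at each harvest. Hold the gates constant, measure Bcl6 mean fluorescence intensity, count GC B cells and image GL7+ IgD-negative areas. Score GC-Tfh only when GCs are present and Bcl6 clearly exceeds the intermediate level.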